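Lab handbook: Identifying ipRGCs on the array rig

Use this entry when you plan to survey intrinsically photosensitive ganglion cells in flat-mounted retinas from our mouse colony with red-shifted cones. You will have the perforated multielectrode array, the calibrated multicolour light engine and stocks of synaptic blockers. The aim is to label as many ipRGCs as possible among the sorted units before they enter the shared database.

Above all, record a cone-matched spectral test before adding blockers, and accept units that pass either it or the blockade test. Blockade with 10 s steps can leave out about two thirds of putative ipRGCs, and the two tests can pick out almost separate populations.

1. Load melanopsin-high and melanopsin-low spectra matched for cones, both bright enough that rods should briefly saturate. This aims to leave melanopsin as the only source of a response difference. Validate afresh for mice with native cones, whose M-opsin overlaps much more with melanopsin.
2. In drug-free medium, present ten 10 s steps of each from darkness, 80 s apart. Interleave them so that drift affects both alike. Allow about half an hour.
3. Mark units whose sustained or prolonged firing is greater for the high spectrum (t-test, p < 0.0025). Exclude those with an equivalent onset increase, which could reflect rod or cone input.
4. Perfuse 80 µM DNQX with 130 µM DL-AP4 to block glutamatergic rod and cone signals. Give ten 10 s steps of 460 nm light at 15.7 log melanopsin-effective photons/cm²/s, 90 s apart. This stage is needed because the spectral test can miss most of the units it finds.
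5. Mark units whose peak firing exceeds the 10 s pre-step baseline (t-test, p < 0.0025). Use a 10 s window sliding from onset to 15 s after offset, because melanopsin responses are slow.
6. Enter every marked unit as a putative ipRGC, recording which tests it passed. Leave the others unclassified, since spikes cannot reveal currents too small to affect firing.
7. Run melanopsin knockouts to measure false positives and reveal rod and cone artefacts. On limited evidence, about a third of either group could be false.
8. Check the benefit in a few retinas, because it differs between labs. Shuffle the high and low labels to estimate chance passes, and add 60 s blockade steps. Remove the spectral test if spectral-only units do not beat chance, and adopt longer steps if those recover most of them. In any other case, keep both tests in your protocol.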